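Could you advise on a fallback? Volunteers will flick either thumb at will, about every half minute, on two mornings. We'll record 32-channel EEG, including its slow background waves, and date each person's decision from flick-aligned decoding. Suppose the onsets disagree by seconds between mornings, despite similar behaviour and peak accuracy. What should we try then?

You're treating a composite readout as one property, so a change in any other contributor will look like a change in that property. A protein gel can test soft, probably from trapped bubbles, and be blamed for a weak network.

Your bubbles may be background persistence. On a morning when activity wanders more slowly, the states found at the flick extend further back, suggesting an earlier decision.

Aligned onsets can track relaxation time even when the signal predicts nothing. Estimate that time for each session, simulate those dynamics with randomly gated flicks, and see whether the onsets shift similarly. Permuting labels cannot test this. Then base your conclusions on past-only windows sampled regularly, regardless of flicks, claiming prediction only at horizons where held-out forecasts succeed.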